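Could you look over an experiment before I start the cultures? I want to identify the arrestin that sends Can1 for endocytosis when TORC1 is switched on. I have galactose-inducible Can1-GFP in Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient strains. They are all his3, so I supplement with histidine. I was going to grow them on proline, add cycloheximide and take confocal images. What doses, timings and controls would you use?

Replace the proline before anything else. Cycloheximide can clear Can1 from proline-grown cells that lack all three arrestins, so you could dismiss the very proteins you are seeking. That effect is not well characterised, and one extra triple-mutant culture on proline would let you check it.

Use minimal medium at pH 6.1 containing 10 mM ammonium sulfate as its only nitrogen source. The drug will still boost TORC1. Restore HIS3 and drop the histidine, since it is a weak Can1 substrate and might make the response look Art1-dependent. Keep arginine and lysine out too.

Induce with galactose, add 3% glucose, and an hour later add 50 µg/mL cycloheximide. Image at three hours, and compare the ratio of mean membrane to mean internal fluorescence with that of untreated cells. It should drop in wild type and art1Δ but hold without Bul1/2 or Rsp5.

For controls, include 5 mM arginine for Art1, a 30-minute blot for ubiquitin conjugates, and a rapamycin-sensitive Npr1 shift. If you need proline, delete YPT6 throughout and trigger endocytosis with ammonium instead.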